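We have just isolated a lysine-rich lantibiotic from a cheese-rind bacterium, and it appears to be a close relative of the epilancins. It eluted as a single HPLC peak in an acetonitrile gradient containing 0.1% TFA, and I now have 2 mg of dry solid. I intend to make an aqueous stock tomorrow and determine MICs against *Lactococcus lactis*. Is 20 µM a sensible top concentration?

It is, but convert the peptide to its chloride salt first. Your solid retains trifluoroacetate, which can make epilancins seem far less active at levels that leave bacteria unaffected.

Set a little aside. Take up the remainder in roughly 6 mL of 2 mM HCl, snap-freeze it and lyophilize to dryness. Complete at least three such cycles, then prepare your stock in sterile water and quantify it.

The benefit is reported for epilancin 15X and is unproven for your peptide, so compare both salts in replicate at equal molar concentrations.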